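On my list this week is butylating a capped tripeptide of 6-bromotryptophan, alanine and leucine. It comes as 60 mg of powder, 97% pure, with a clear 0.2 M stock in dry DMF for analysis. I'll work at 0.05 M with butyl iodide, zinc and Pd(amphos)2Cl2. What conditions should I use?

A fairly greasy substrate makes me ask whether it will dissolve, since undissolved material probably couples too slowly to outrun side reactions. Hydrophobic bromotryptophan pentapeptides can stall and shed bromine in DMF, and do better in 3:1 to 3:2 DMF/DMSO.

But that problem needs poor solubility, and my stock is clear at four times the working concentration. DMSO has nothing to fix.

I'll use neat anhydrous DMF and degas the peptide solution for 30 minutes. Activated, dried zinc (4.4 equivalents) and catalyst (10 mol%) go under argon, followed by solvent, four equivalents of iodide and the peptide. Then I'll purge, seal, stir at 40 °C for 24–48 hours and purify by HPLC.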